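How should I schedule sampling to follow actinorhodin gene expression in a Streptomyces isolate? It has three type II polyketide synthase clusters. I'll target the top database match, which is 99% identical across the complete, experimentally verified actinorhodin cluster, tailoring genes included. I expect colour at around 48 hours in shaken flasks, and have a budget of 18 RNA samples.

Best answer: Your schedule rests on choosing one of several related clusters by similarity. That can go wrong when moderate matches to conserved genes are the only evidence, probably because these mainly trace ancestry. A weaker match with the right tailoring genes may then make the whole product. Evidence from different labs is mixed, so check what any top hit actually covers.

Your description already answers that. The match is nearly identical, spans the tailoring genes too, and is to a proven cluster, which is strong evidence. Spend the budget on that target: three independent cultures, each sampled at 24, 36, 42, 48, 60 and 72 hours.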